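Magnetic resonance spectroscopy is meant to identify tissue metabolites by their resonance positions. In mouse lumbar spinal cord, however, the peak conventionally labelled myo-inositol probably consists mainly of glycine. A rise can thus be mistaken for the glial reaction that myo-inositol is taken to indicate.

Mass spectrometry meets a similar difficulty with a demethylated form of the toxin microcystin-LR. Isomers with the same mass, retention and commonly monitored fragments swell the reading unnoticed. In each case, the intended molecule receives credit for its near neighbours.

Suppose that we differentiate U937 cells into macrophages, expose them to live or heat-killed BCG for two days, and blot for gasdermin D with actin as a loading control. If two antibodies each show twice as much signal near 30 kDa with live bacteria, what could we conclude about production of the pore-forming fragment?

Identity again rests on a position, and a signal there can grow because any of its contributors grows. Apparent size is the counterpart of resonance position, while the antibodies, like the monitored fragments, may report features common to several forms. We could conclude that gasdermin D fragments of about this size increase, but might wrongly attribute the increase to the pore-forming one.

Mycobacteria-infected THP-1 cells can contain two such fragments, both detected by two different antibodies, with only the upper matching the canonical product. U937 cells may or may not behave alike. To find out, make a U937 reference with LPS followed by nigericin, confirming that it shows cleavage. Run it beside both samples on a 12% gel that resolves 1–2 kDa differences, and compare only the bands that align with it.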